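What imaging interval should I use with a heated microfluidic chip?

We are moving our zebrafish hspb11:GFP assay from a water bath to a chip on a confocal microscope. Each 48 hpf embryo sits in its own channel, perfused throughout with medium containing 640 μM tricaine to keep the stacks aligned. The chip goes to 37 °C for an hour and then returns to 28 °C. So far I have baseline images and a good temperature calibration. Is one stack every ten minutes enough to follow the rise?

Ten minutes is ample, but with that perfusion medium you will probably have no rise to follow. Mild heat seems to switch on this reporter by making the muscles hyperactive. Tricaine stops that activity, and its presence during the heating hour alone is enough to erase the response, however accurate the chip's temperature is.

Give up sharp stacks during the pulse and arrange the run as follows.

1. Use chambers roomy enough for tail movement, and flush any tricaine out of the tubing. If the channels grip the embryos, heat them in small wells and load them later.
2. Assign 20–30 embryos to each of four conditions: heated in plain medium, unheated in plain medium, heated in tricaine and unheated in tricaine. Keep the fluid supplies separate.
3. Apply 37 °C for one hour to the heated groups. Record brightfield video to confirm that the drug-free embryos twitch more when warmed.
4. Return everything to plain medium at 28 °C.
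5. After 4–5 hours, anesthetize all groups and measure trunk fluorescence with matching orientation and settings. For a time course, use a separate batch at each time point, anesthetized just before imaging.
6. Divide mean heated fluorescence by mean unheated fluorescence, once for the plain pair and once for the tricaine pair.

The first ratio is your induction and should exceed one. The second should stay close to one, which indicates that the response depends on activity in your device too. Use the unheated embryos as your reference, since anesthetizing for a baseline stack risks carrying the drug into the pulse.

The evidence for heat is limited to one line, one anesthetic and one regimen. If you want to claim that contraction is the cause, check with an unrelated means of paralysis, because tricaine could have other effects.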